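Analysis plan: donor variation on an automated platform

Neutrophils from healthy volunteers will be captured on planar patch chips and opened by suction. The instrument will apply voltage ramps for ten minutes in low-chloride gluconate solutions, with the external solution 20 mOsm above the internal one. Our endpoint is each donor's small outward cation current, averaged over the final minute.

Every external solution will include 100 µM NPPB. A chip dialyzes a neutrophil just as a pipette does, which switches on the "swelling-activated" anion current despite the hypertonic solution. Because gluconate is permeant, late sweeps could otherwise report anion conductance as donor variation.

Separate wells will use amphotericin perforation, which leaves that current essentially silent, to test whether NPPB alters the cation signal. If it does, we will use perforation without blocker for all donors, watching for spontaneous oxidase activation. Pilot wells will establish how much contamination remains on this platform.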